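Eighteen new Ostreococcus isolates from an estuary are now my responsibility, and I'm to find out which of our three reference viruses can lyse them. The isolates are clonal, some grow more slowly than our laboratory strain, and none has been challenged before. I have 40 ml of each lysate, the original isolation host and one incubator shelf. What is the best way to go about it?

It's tempting to try a couple of methods on the familiar host and adopt the easier one. But that would mean validating on the strongest response and then applying the method to unknown ones. Tests that agree on an obvious case can part company on marginal cases. My isolation host would probably lyse either way, I'd choose liquid for convenience, and any less susceptible estuary isolates could go into our records as resistant.

What is known for Ostreococcus is that the format changes the apparent host range. On poorer hosts, perhaps half of the plate positives can go unseen in liquid, though the evidence is too narrow to correct my numbers with. An occasional pair shows up only in liquid. With no explanation for either, I can't predict which isolates will be affected.

So all 54 pairs get both assays, on the same shelf and from the same exponential starters. Lawns will be in 0.15% agarose, with two 3 µl spots per virus, scored after a week. Liquid cultures will start near 10^6 cells and 10^7 particles per ml, and run fifteen days beside controls. I'll save lysate for dilution series on the mismatches. My spreadsheet will keep the two scores apart, and a pair negative in both will read "no detected lysis".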